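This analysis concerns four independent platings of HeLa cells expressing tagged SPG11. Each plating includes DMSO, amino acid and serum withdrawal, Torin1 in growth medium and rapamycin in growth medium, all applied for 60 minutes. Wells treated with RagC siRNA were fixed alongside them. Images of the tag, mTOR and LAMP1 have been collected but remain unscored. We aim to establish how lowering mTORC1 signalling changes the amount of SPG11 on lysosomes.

**Predictions.** We expect SPG11 recruitment to fall below vehicle with either inhibitor and to rise with starvation. Starvation switches the Rags and frees lysosomes of mTORC1. The inhibitors leave nutrients available and hold the inhibited kinase on the membrane, where it may obstruct other Rag partners. We will therefore keep the arms separate, since a pooled "low mTORC1" group would mix opposing effects.

**Quality checks.** mTOR should disperse in starved cells and remain on LAMP1 compartments in drug-treated cells. Vehicle counts must clearly exceed the RagC knockdown floor. Otherwise, we will consider the assay unable to detect a decrease.

**Endpoint.** A single threshold will define SPG11 puncta in all conditions, and cells scoring zero will stay in. Within each plating, we will calculate R = treated mean puncta per cell / DMSO mean puncta per cell. We predict R below 1 for the drugs and above 1 for starvation.

**Interpretation.** Existing imaging evidence is qualitative, so we specify no effect size. Opposite movements of mTOR and SPG11 would be consistent with competition without proving it.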